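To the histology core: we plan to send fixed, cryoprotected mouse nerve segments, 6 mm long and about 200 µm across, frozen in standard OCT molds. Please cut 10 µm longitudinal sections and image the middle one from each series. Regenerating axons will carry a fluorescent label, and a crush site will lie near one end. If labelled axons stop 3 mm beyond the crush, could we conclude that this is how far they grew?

Your measurement needs one thin plane to stay inside a long, narrow structure, while our routine alignment uses only the outside of the block. Wherever that is so, a small unseen slope takes the structure gradually out of the plane, and its exit can look like an ending.

At 2°, your nerve shifts about 105 µm in 3 mm, roughly its radius. A section that is central at the crush would reach the nerve's edge just where you suppose the axons stop. Smaller slopes could lose a labelled bundle while leaving other tissue in view. You would underestimate growth, so that image alone wouldn't support the conclusion. We would suspect tilt if the endpoint moved steadily in neighbouring sections.

We suggest re-embedding, since we can't assume that the nerves froze level in their molds. We would section a blank OCT bed flat on the chuck, lock the head and mark the chuck's position. Each nerve, kept cold and cleared of old OCT, would be laid fully against the bed and frozen straight away under chilled OCT. We would then cut at the same alignment and image the whole series. The technique was developed for fixed worms, so please include a spare nerve, in which both ends should appear within a few sections and the fluorescence should survive.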